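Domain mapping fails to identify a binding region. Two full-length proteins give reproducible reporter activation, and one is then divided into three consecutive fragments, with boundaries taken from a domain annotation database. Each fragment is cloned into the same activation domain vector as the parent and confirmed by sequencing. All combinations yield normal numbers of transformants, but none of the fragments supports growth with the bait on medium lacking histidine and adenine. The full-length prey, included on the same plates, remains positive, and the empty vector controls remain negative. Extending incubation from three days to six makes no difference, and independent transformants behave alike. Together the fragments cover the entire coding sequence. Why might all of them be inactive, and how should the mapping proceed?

Most likely, the binding region spans one of the cuts or needs parts of two fragments. Consecutive fragments cover every residue but not every binding surface. The next possibility is that the relevant fragment is misfolded or unstable, since database boundaries often trim the ends of a fold. Less often, binding requires the prey to dimerize through a separate domain.

Blot the existing fragments against the vector's tag, with the full-length prey alongside. A missing band points to instability, although a good band does not prove folding. Also plate on medium lacking histidine but containing adenine, since a fragment may retain binding too weak for double selection.

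The most informative new constructs are fragments 1 plus 2 and 2 plus 3. If one works, shorten it from each end in steps of 30 to 50 residues. If both work, test the middle fragment with longer flanks. If neither does, make nested deletions from each end of the full-length protein. Place cuts in linkers on an AlphaFold model, leaving five to ten residues beyond each folded region.

Should every substantial deletion abolish binding, the interface is probably assembled from distant parts of the chain. In that case, keep the protein intact and mutate conserved surface patches, guided by a predicted complex, confirming that each nonbinding mutant is still expressed.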